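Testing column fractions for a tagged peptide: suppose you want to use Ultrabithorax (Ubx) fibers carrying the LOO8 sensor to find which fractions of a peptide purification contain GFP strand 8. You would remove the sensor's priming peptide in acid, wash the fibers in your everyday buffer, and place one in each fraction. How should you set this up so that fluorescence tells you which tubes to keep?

Prepare the fibers with 1.0–1.25 M NaCl in both the strip and washes. At an everyday 0.3–0.5 M, they recover no significant fluorescence, so you could discard fractions full of product. One candidate cause is that Ubx sticks to the unoccupied sensor. Avoid 1.5 M, which leaves signal indistinguishable from background.

Strip for 10 minutes in salted 0.1 M glycine-HCl, pH 2.0, then wash three times for 10 minutes in salted phosphate, pH 8.0. Bring samples into phosphate with 0.5 M NaCl and incubate overnight at 25°C. Include a no-peptide control and a 120 µM pure strand 8 standard.

Is this certain to work on your fractions? No. It restores the response to 120 µM peptide in clean buffer for one cycle, but lower concentrations, tagged peptides and real mixtures are untested territory. Check by spiking a blank fraction with your product at the expected concentration.

If both standard and spike exceed their no-peptide controls, use the fibers to select fractions. Otherwise, keep every tube and assay them another way.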